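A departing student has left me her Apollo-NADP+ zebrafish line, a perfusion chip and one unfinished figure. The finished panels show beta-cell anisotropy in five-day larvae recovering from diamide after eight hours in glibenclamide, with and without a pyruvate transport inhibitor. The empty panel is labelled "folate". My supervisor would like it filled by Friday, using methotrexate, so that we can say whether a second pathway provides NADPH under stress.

These traces arise as diamide drives NADPH to NADP+, lowering anisotropy, and metabolism reduces it again. Stress apparently adds NADP+ that folate cycling helps to clear. If I give methotrexate from the start, I lose the effect, perhaps because NAD kinase never makes that addition, though only pool measurements could confirm this. For larvae imaged at 16:00, then, glibenclamide starts at 08:00 and 50 µM methotrexate or vehicle at 15:00. My panel will show end-of-washout anisotropy minus baseline, because the deficit lies in the plateau and half-times alone would miss it.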